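On a quick reading, I would take a low FTMap score to mean that a protein pocket cannot bind drugs. The program counts clusters of simulated probes, but its cutoff comes from soluble proteins. Real pockets in membrane receptors often fall short, probably because other sites compete for the probes.

Maize genetics has a similar trap. Requiring a fertility-restoring mutation in every fertile descendant can exclude the right gene, since some plants acquire different restorers that the cross then selects. Each rule describes a model positive so narrowly that real ones are lost unexamined.

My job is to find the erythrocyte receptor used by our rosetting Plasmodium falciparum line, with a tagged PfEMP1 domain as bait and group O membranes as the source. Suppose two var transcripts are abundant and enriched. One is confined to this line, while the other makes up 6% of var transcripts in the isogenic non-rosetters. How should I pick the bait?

Requiring confinement to the rosetting line would be my cutoff, and the shared transcript my low-scoring pocket or imperfectly inherited mutation. If it encodes the adhesin, I would fish with the wrong protein, and either find nothing or chase an irrelevant partner.

Pockets can be reranked and a few exceptional plants tolerated, but I have no expression ranking that establishes function. Nor would staining decide it. Antibodies to an exclusive variant can stain nearly all mature infected cells even though it is a passenger, apparently accompanying the real adhesin. This is known from very few cultured lines, but a second construct is cheap.

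Before any pull-down, I will make NTS-DBLα from both variants. I will incubate each with uninfected erythrocytes at 100 µg/ml for an hour on ice and read binding by flow cytometry. I will also raise IgG against both and test rosette disruption at 0.1–100 µg/ml. My bait will be whichever binds and elicits antibodies that both stain and disrupt.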